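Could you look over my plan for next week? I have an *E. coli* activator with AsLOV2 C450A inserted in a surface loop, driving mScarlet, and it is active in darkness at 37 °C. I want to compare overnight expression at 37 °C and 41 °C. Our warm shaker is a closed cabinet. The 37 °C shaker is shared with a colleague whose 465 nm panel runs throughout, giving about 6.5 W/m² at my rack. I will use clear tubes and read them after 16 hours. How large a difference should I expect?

As planned, you may see very little difference, because both sets are likely to be off. Heat will inactivate one, and your colleague's panel will inactivate the other.

It is natural to assume that C450A makes the panel irrelevant, since it eliminates the normal photoadduct. Over many hours, though, blue light can still produce lit-state behavior, probably by reducing the flavin. Your tubes would receive 6.5 W/m² × 57,600 s, or about 370 kJ/m², and roughly 350 is sufficient even with shaking. Here is what I would do.

1. Keep both temperature sets dark from inoculation to harvest. Wrap them identically in foil, leaving room for air exchange, and keep the starters dark too. This change matters more than all the others.

2. Leave an extra set unwrapped at 37 °C. Expect it to be around tenfold dimmer or more, an estimate taken from the way these hybrids respond to heat.

3. Put the activator without its insert, and a strain without the activator, in all three conditions. The former reveals nonspecific effects, and the latter defines background.

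4. Check the liquid temperature in wrapped and unwrapped dummy tubes after the panel has warmed up. A few degrees of heating could pass for a light response.

5. Harvest and read promptly. A moment of room light at this stage should do little.

6. Divide mScarlet fluorescence by OD. Divide the wrapped 37 °C value by the 41 °C value for thermal repression, and by the unwrapped value for light repression. Look for the hybrid approaching background while the insert-free activator remains high.

With proper shading, about tenfold thermal repression is a sensible starting expectation for a working switch. The light effect has been characterized in few constructs, so your unwrapped set will tell you how well it carries over to yours.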